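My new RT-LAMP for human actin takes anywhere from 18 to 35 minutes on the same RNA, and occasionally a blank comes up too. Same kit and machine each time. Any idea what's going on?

My first suspect is that the reaction is starting during setup. Reverse transcriptase and Bst can both work on the bench unless they're warm-start versions, so varying delays create varying amounts of primer artefact, which could explain both the scatter and the blanks. Assemble on ice from one master mix and load straight into a block at 65°C. Thaw and vortex the buffer and primers thoroughly first, since poor mixing also shifts times.

Next is too little intact RNA. LAMP timing becomes erratic near the detection limit, and a good actin assay should usually come up within about 15 minutes on 10 ng of total RNA. If your times have lengthened over successive runs, suspect degradation or loss on the tube. Keep single-use aliquots at minus 80°C and dilute freshly in low-bind tubes.

The blanks could also be a separate contamination problem, either from earlier product or from you, since actin primers often amplify human genomic DNA. Processed pseudogenes mean that even exon-spanning designs can do this. Use fresh water and primer aliquots, set up in a clean area and never open finished tubes.

One run should separate these. Test a fresh RNA aliquot at 10 ng, 1 ng and 100 pg in triplicate, with eight blanks. Prepare that twice, leaving one copy on the bench for 20 minutes and the other on ice, then run them together and finish with a melt. If the bench copy is worse, it's setup. If only the low inputs scatter, you're short of template, and if everything is now tight, suspect your old RNA or mixing. Blanks that melt like the positives suggest contamination, while a different peak suggests primer artefacts.

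If 10 ng is still slow or erratic, switch to a published actin set with both loop primers. Then set your cutoff between the slowest positive you need and the earliest blank.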